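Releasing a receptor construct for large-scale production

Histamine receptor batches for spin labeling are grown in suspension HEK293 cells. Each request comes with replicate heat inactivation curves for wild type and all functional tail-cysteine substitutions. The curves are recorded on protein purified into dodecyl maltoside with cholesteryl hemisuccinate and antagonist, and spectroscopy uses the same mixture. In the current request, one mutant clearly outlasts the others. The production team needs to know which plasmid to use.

1. Select the mutant that retains the largest fraction of its starting activity. Such rankings can mislead when they come from membranes, where the cost of losing palmitate may stay hidden until purification. Here every candidate was already compared in the final detergent, so the curves can be taken at face value.

2. Confirm that it survives the time and temperature of labeling and measurement, because the best candidate must still last long enough.

3. Release its plasmid for production. No further ranking is needed, since the receptor's surroundings will stay the same.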